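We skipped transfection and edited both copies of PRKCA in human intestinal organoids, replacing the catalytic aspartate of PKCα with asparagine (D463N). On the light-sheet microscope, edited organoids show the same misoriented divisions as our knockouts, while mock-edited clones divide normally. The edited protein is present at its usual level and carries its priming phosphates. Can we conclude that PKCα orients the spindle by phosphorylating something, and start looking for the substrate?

Make a D463H line first. Editing avoids overexpression, but a primed mutant can still lose conformation-dependent functions along with catalysis. Both substitutions inactivate PKCα, yet D463N weakens ATP binding over 1,000-fold and alters regulation, while D463H weakens it about 100-fold and tends to mimic or exaggerate wild type.

1. Titrate ATP and ADP against all three purified proteins. Estimate ATP occupancy as [ATP]/([ATP] + Kd), ignoring ADP competition.
2. Compare dephosphorylation, degradation, and partitioning in 1% Triton X-100 after 0, 4, and 24 hours of 500 nM PMA. Favor the mutant that follows wild type.
3. Image both mutants beside mock-edited and knockout organoids, confirming matched protein levels in the expressing lines.

If D463H orients spindles properly, catalysis is dispensable in that line, although this gain-of-function allele could bypass a normal requirement. Look for effects beyond wild type. If both fail and one is regulated normally, corroborate with acute inhibition before seeking substrates, remembering that ATP-competitive drugs also change conformation.

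Findings on these alleles vary between laboratories, so let step 2 establish whether they differ in organoids.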